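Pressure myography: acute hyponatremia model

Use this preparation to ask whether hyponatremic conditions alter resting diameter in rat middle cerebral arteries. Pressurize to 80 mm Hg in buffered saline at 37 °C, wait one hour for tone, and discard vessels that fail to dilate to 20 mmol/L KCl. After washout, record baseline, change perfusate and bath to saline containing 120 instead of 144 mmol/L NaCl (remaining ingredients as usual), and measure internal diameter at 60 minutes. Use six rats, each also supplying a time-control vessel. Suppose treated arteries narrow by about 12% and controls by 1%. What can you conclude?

I first want to know what changes when the solution is switched. Removing 24 mmol/L NaCl without replacement lowers sodium, chloride and osmolality together, the last by roughly 45 mOsm/kg, or 15%. That is enough to swell smooth muscle cells and could account for much of the narrowing. Does it undermine the model? It would if I were claiming a sodium-specific mechanism, but acute clinical hyponatremia is usually hypotonic, with low chloride too. These changes are part of the condition I am asking about.

Next I wonder whether tone simply kept developing after the first hour. Drift would have to approach 12% to explain the result, and vessels from the same rats narrow by only 1%. The solution exchange itself is also unlikely to leave a constriction lasting an hour, with pressure and temperature held and the buffer otherwise unchanged.

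I would conclude that acute hypotonic hyponatremia constricts isolated, pressurized rat middle cerebral arteries, reducing diameter at 60 minutes by about 11 percentage points more than in paired time controls. The experiment does not say whether sodium, chloride or osmolality is responsible, or what happens to cerebral blood flow in the animal. If I wanted the mechanism next, I would add a low-NaCl group with osmolality restored by mannitol, but the stated conclusion stands without it.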